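A hasty reader of a rubber-hand questionnaire might decide that it hardly matters whether the fake is a left or a right. When it is brushed alongside a visible real hand, people can feel touch on both and own both. A wrong-sided fake weakens ownership but largely spares touch, so averaging the answers can bury the effect.

Any index can do this. Its unresponsive ingredients make a substantial, specific change look slight and general.

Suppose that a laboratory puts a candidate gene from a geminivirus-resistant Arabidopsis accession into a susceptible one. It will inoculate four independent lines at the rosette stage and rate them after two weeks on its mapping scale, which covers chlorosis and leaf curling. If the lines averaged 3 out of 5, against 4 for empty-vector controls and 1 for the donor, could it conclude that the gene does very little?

It could not, because that rating is also an index. Chlorosis, or yellowing, may respond as ownership does, while curling persists like the sensation of touch. A mildly improved plant and a green but curled one could both earn a 3, and the laboratory might abandon the right gene.

A lone resistance gene can reduce viral DNA tenfold or more and nearly abolish chlorosis, with curling almost unchanged. The evidence comes from one gene, so another may affect different symptoms. Give each symptom its own blind score of 1 to 5, and compare it with susceptible controls by a Mann–Whitney test, correcting for multiple comparisons. Measure viral DNA in young leaves by qPCR. If independent lines reproducibly carry less virus and improve in at least one symptom, report resistance, describing whatever persists as incomplete protection.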